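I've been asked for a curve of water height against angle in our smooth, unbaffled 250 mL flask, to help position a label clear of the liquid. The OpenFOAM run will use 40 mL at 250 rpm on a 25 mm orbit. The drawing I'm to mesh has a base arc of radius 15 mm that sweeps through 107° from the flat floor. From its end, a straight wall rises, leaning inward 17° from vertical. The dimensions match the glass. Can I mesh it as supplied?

What would worry me is a base arc that stops at 90° and meets the cone at an angle. In OpenFOAM, for this flask and these conditions, that kink adds a false shoulder and drops the crest and tail, by about 15 mm at worst.

The wall is tangent when the arc sweeps 90° plus the cone angle. Mine sweeps 107°, which is 90° + 17°, so it already points along the cone where they meet. There is no kink to remove. I'll mesh the drawing as supplied and extract the heights as usual.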